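It is easy to conclude that trypanosomes make no fatty acids from acetate, since feeding these parasites the carbon-13 form leaves their total fatty acids at background. Radioactive acetate shows that they do. An abundant unlabelled supply, some of it taken from serum, probably swamps the newly made molecules.

It is equally easy to conclude that everyone forgets a little when a demonstration of where to find rewards is hidden. Much of the extra error comes from a few people who remember every location and copy even the failures, for reasons unknown. Both mistakes come from reading an aggregate as though it described each constituent.

**Worked case**

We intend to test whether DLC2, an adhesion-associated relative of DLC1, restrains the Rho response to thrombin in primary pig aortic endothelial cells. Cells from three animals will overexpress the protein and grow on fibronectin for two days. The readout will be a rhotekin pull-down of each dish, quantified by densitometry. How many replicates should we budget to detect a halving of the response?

The calculation assumes that an effect at one site will appear at full size in a measurement of all sites. Unresponsive contributions actually reduce it, sometimes below any practical detection limit. Rho elsewhere in the cell would act like the unlabelled fat or the ordinary participants, masking a basal change. The study would then be underpowered, and its negative result falsely reassuring.

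Settle the readout before the sample size. DLC1 can eliminate thrombin-driven Rho activation at the basal membrane of primary endothelial cells and leave total RhoA-GTP unreduced. Whether DLC2 does so in pig cells needs checking. Run a pilot with the relocation sensor dT-2xrGBD, which binds endogenous active Rho, under total internal reflection fluorescence (TIRF) illumination. Compare GFP, wild-type and catalytically dead constructs 2 minutes after thrombin, dividing each cell's basal signal by its prestimulus mean. Calculate replication from that pilot's control response and variability, and budget at least three independent experiments.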